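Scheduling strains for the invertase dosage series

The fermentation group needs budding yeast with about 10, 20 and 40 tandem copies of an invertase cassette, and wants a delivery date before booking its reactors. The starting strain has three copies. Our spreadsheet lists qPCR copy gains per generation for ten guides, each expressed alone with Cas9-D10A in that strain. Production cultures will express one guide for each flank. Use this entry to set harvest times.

The usual forecast adds the two fastest solo rates, but two strong nicks can fall short of that sum or stall entirely.

1. Combine a strong guide with moderate and weak opposite-flank partners, ranked in this strain. Even a nearly inactive partner can multiply the gain.
2. Pilot each pair in triplicate for three days, because evidence is limited and pairs vary widely.
3. Using the fastest pair, estimate generations as (target copies − 3) / measured gain per generation, then multiply by doubling time.
4. Check by qPCR before booking, since rates may drift.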